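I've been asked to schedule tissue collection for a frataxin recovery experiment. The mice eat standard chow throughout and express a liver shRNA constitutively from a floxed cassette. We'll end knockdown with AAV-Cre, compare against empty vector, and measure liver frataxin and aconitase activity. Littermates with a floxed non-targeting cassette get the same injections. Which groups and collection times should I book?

Cre could have effects of its own, but the littermates will show those. What makes me pause is that we infer a protein's contribution by turning its knockdown off. If that also takes away something stressful to sick animals, the protein gets too much credit. This may happen when doxycycline, a mitochondrial translation inhibitor, is withdrawn from frataxin-deficient mice. The evidence is inconsistent, and in such a line I'd check by supplying resistant frataxin while dosing continued.

But that problem requires an inducer to withdraw, and our hairpin runs without one. No drug exposure ends when Cre removes the cassette, so the ordinary comparison stands.

I'll book the four planned groups, with baseline livers from each genotype and collections at three, six and twelve weeks. Each assay batch will include all four groups, and I'll test the genotype × Cre interaction.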